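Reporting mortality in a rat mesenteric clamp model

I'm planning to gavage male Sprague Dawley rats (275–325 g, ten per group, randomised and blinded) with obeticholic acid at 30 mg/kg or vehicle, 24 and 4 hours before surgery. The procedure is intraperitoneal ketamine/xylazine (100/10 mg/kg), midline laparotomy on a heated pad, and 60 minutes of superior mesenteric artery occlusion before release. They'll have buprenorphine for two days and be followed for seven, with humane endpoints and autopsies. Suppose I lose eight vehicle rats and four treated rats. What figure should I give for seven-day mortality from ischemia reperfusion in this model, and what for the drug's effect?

My first question is how many deaths the anaesthetic and laparotomy would cause without the clamp, since there is no sham group. Ketamine/xylazine can depress breathing, particularly alongside buprenorphine, but this is a standard dose in healthy, warmed rats, and I would roughly expect a few percent mortality. Even a 10% background would only move the clamp-attributable figure from 80% to about 78%. An hour of superior mesenteric occlusion is readily lethal by itself, both groups share the surgery, and the timing of deaths and autopsies should expose mishaps. I see no reason to adjust.

The real limit is precision, because one rat moves either figure by ten points.

I would report seven-day mortality in vehicle-treated rats as 80% (8/10; 95% Wilson interval about 49–94%), counting humane-endpoint euthanasia as death and saying so. With obeticholic acid pretreatment it is 40% (4/10; about 17–69%). The estimated effect is a 40-percentage-point absolute reduction, or a relative risk of 0.5 (roughly 0.22–1.14). Two-sided Fisher's exact p is about 0.17, so I would describe an observed halving of mortality that suggests benefit without establishing it, and show the survival curves alongside.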